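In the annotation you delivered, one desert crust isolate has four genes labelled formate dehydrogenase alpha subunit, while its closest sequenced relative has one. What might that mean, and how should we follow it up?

Most likely the isolate has several members of the same enzyme superfamily, only some of which oxidise formate. Similarity-based annotation often gives this label to relatives such as assimilatory nitrate reductases, YdeP-like oxidoreductases and the complex I subunit NuoG, so treat the four as candidates for now. Real extra copies are also plausible, since bacteria often keep separate NAD-linked and membrane-bound enzymes for different conditions.

I would check the following, starting with the quickest:

- Search all four proteins against the relative's genome with tblastn. It may have the same genes under different names, in which case the difference is just annotation.
- Look at lengths and coordinates. Complete alpha subunits are usually about 700 to 1,100 residues. Adjacent short genes may be one gene split by a frameshift or a selenocysteine TGA codon read as a stop.
- Check coverage and taxonomy of their contigs. Unusual depth or nearly identical copies at contig ends suggest a plasmid, contamination or an assembly artefact.
- Inspect the neighbours. Beta and gamma subunits and fdhD support the assignment, whereas nitrite reductase and nitrate transporter genes suggest nitrate assimilation, and a complex I operon points to NuoG. Nearby mobile elements hint at recent acquisition.
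- Build a tree with characterised superfamily members, and check all four, however strong their matches, for the active-site cysteine or selenocysteine, adjacent histidine and conserved arginine. NuoG can score well through its shared fold and iron-sulfur domains, but lacks that cysteine or selenocysteine and the cofactor it binds. Together with gene context, this is your best sequence evidence.

If several copies hold up, compare formate consumption in the two strains, starting with 5 to 10 mM and including uninoculated controls. Test starved cells as well as growing ones, because formate may support survival without growth, which could matter in a desert crust. Copy-specific RT-qPCR with and without formate, under low oxygen and after rewetting would show when each is expressed. Assigning activity to an individual copy would take a knockout or purified enzyme.

Make sure the medium supplies trace molybdate, tungstate and selenite, since a missing element can make a working pathway look inactive.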